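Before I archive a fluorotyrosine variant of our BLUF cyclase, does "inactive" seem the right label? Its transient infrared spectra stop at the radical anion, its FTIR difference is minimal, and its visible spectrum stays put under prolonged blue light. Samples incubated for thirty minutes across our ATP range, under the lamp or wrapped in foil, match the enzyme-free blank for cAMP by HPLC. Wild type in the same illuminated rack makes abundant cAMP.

That label is appropriate. Infrared evidence becomes risky when it stands in for a turnover measurement, because slow accumulation of lit protein or a population active in darkness can escape notice. Your HPLC samples cover both possibilities. Accumulation would have produced cAMP under the lamp, and pre-activation would have produced it in the foil. The wild-type result shows that the assay worked, and the unshifted flavin spectrum fits your reading. Archive the variant as inactive under these conditions, noting the light intensity and detection limit.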